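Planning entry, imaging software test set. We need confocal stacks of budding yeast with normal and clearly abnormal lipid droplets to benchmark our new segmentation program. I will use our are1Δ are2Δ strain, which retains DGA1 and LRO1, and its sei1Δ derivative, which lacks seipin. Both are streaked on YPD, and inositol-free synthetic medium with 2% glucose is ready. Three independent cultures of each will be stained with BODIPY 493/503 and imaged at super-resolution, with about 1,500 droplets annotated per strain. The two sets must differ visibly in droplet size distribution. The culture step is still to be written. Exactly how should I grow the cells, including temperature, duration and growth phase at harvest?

The familiar seipin phenotype comes from cells that make both triacylglycerol and sterol esters, and its appearance depends on neutral lipid supply and phospholipid status. Our strains lack sterol esters, so we should ask whether enough core material remains. With Dga1 and Lro1 intact they still make triacylglycerol, which is sufficient for ordinary droplets in the parent and supersized ones without seipin. We have no reason to add oleate, which would enlarge the control droplets too.

The medium matters more. With plentiful inositol, seipin mutants tend to form clusters of small droplets, which could overlap the parent in measured size. Withholding inositol favours very large droplets, so the medium we have is the right one. Carryover from YPD could weaken that effect, but a synthetic preculture followed by substantial dilution makes it negligible. Nothing in either genotype implies inositol auxotrophy, and 30°C avoids the greater inositol demand of higher temperatures.

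Growth phase determines how much lipid there is to package. Exponential cells spend much of their fatty acid on membranes, whereas triacylglycerol accumulates as glucose runs out. Harvesting after about a day should therefore give well-filled droplets in both strains. Several more days would bring vacuolar droplet uptake and dead, brightly stained cells, complicating annotation without helping the comparison.

We should still expect small droplets alongside the giants in the mutant, so the difference may show mainly in the spread and upper tail. Three cultures and 1,500 droplets per strain are ample to display that, and super-resolution will help separate close neighbours.

We will inoculate three separate colonies per strain into the inositol-free medium with 2% glucose and grow them overnight at 30°C. We will dilute each to OD600 0.1 in the same fresh medium, filling flasks to one fifth, and shake at 220 rpm and 30°C for 24 hours. We will harvest in early stationary phase, then stain and image immediately. A clearly visible size difference is very likely.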